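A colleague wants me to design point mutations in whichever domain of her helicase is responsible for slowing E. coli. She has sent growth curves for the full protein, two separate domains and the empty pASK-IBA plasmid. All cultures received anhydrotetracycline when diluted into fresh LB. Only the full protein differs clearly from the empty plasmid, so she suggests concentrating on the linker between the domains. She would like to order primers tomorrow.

The first job is to retest all four plasmids with inducer added at OD600 0.5. Her linker idea rests on two negative results, and either could be false. Induction at dilution can depress growth with the empty plasmid itself, making an inhibitory domain look ordinary beside it. Testing inducer on plasmid-free cells would not expose this.

For each plasmid, I want three separate overnights diluted to 0.05. On reaching 0.5, each will be divided between 0.2 µg/mL anhydrotetracycline and solvent. Because the halves start at the same density, their difference in doublings after two hours is log2(induced OD / solvent OD). A domain scoring reliably below the empty plasmid becomes a mutagenesis target.

I will trust those scores only if the empty plasmid's curves match, as this timing has been checked in few conditions. If both domains still seem inactive, their effects may be slow. I would then try the empty plasmid at 0.1, 0.25 and 0.5, and repeat at the earliest harmless density. The primers can wait.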